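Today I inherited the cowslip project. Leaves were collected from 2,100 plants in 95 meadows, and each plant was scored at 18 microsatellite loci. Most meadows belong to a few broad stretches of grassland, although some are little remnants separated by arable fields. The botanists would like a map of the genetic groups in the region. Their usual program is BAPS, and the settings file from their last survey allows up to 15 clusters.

The first thing to do is cluster the meadows as whole units and write down the best log marginal likelihood, because that number can expose a failed search on individual plants. I will start with ten group-level runs at a maximum K of 30.

This works because any grouping of meadows also assigns every plant to a cluster. BAPS calculates logML analytically, so the two levels share a scale as long as I keep the plants, loci and likelihood model unchanged. With a uniform prior, the odds for partition A over B are exp(logML_A − logML_B).

Simply reusing 15 would be risky even if every run returned far fewer clusters. That setting also forces a coarse start, averaging at least 140 plants per cluster. A remnant with only slightly shifted allele frequencies may never be separated out, and repeating the run can repeat the omission.

With the meadow score in hand, I will run replicates on individuals and compare. Anything lower tells me that a better partition exists. I will then increase the limit in big jumps, perhaps to 100, 300, 600 and 900, scripting the runs across our machines. There is little evidence on how high is enough, so I will finish only when the score is at least the meadow score and further jumps bring no gain. If it levels off underneath, I am not done. Should our build accept an initial partition, I will also launch from the meadow solution, which may succeed with a much smaller limit.

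The map will use whichever partition scores highest, after I have checked where the routes disagree about membership. Any admixture analysis comes afterwards. My write-up will list the limits and the scores at both levels. It will also say that a still better partition could exist, and that a tiny cluster might be one plant's offspring.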